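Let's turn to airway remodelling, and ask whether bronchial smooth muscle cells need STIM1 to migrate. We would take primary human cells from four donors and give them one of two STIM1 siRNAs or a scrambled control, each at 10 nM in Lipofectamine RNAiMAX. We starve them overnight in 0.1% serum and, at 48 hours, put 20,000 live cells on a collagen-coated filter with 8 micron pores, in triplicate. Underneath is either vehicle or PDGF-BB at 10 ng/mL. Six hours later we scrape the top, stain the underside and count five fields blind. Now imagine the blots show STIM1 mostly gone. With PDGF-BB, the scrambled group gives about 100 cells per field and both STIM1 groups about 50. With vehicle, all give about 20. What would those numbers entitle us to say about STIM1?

Transfection lipid and foreign RNA can stress cells and alter migration whichever gene is targeted. However, the scrambled group receives the same lipid and RNA dose and still responds fivefold to PDGF-BB. To explain the result, stress would have to fall selectively on both STIM1 groups, halving stimulated migration while sparing baseline migration. Two different sequences agreeing at a modest 10 nM make that, or a shared off-target effect, unlikely.

Fewer cells underneath could also reflect poorer survival, attachment or proliferation. Yet equal numbers of live cells are loaded, and six hours allows little division after starvation. A general loss of half the cells should also lower the vehicle count from 20 towards 10, which does not happen.

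Provided the pattern holds across the four donors, the numbers support the conclusion that STIM1 is needed for the full migratory response of cultured human bronchial smooth muscle cells to PDGF-BB. Knockdown halves the stimulated count and cuts the increase over vehicle from 80 to 30 cells per field, roughly a 60% reduction, with no detectable effect on basal migration. The remaining response could reflect residual STIM1 or pathways independent of it, so an absolute requirement is not established. Whether STIM1 affects directional sensing or stimulated motility, acts through store-operated calcium entry, or contributes to remodelling in an intact airway would each need a further experiment.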